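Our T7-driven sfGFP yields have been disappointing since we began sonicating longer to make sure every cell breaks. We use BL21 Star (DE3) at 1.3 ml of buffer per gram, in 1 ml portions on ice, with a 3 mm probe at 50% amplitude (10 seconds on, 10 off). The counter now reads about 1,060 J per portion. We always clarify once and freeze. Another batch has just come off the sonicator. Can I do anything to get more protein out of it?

Yes, you can add a run-off step. Supplement the lysate with DTT to 3 mM and clear it at 12,000 × g for 10 minutes at 4°C. Keep the supernatant at 37°C for an hour, clear it the same way again, and flash-freeze the liquid in aliquots.

Your single-spin routine suits this strain at roughly 540 J/ml, the optimum for the settings you describe. Sonicating longer took you to 1,060 J/ml. At that dose the extract is less active, and an incubation that used to be unnecessary restores some of the loss. Neither the strain nor the T7 promoter is enough to tell you whether to skip it.

The evidence is limited, particularly on how much you will regain. To settle your protocol, prepare extracts at 270, 540, and 1,070 J/ml from both exponential and stationary cultures, and finish each with and without run-off. Measure soluble sfGFP in triplicate, test the interaction between energy and run-off by ANOVA, and confirm the winner in a fresh preparation. Trying run-off at just one energy would hide the reversal. The middle dose with direct freezing will probably come out ahead.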